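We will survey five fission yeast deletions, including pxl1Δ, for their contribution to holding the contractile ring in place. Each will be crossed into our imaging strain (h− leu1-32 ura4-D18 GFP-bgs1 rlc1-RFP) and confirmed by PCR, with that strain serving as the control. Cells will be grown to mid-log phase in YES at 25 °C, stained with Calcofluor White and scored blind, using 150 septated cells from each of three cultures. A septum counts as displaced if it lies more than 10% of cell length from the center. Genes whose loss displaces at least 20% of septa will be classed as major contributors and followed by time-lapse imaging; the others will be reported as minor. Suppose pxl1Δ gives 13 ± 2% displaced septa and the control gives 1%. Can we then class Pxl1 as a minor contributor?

At 13 ± 2%, we are well above the control and well below 20%. With 450 cells, the binomial standard error is about 1.6 percentage points, so sampling is unlikely to have hidden a major effect. Blind scoring deals with observer bias, and matched medium and temperature deal with growth conditions.

Could the readout mislead us? A septum records where the ring ended up, so we miss small slips, and mutant cells that are longer must slip farther to count. But we chose a relative cutoff as our definition, and it applies equally to every deletion. Misplaced ring assembly could also displace septa, but that would make the anchoring defect smaller than 13% and leave the class unchanged. The cross may introduce other markers, although nutritional ones should matter little in YES.

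The tags need more thought. Both strains carry them, so it is tempting to say they cancel. However, the control has tagged Bgs1 and Rlc1 working with Pxl1 present, while the mutant must rely on them without it. Bgs1 builds the primary septum and helps hold the ring in place, and Rlc1 is part of the ring's myosin, so both act in the very process we are measuring. The 1% shows that the tags are tolerated in otherwise normal cells, but says little about their effect once an anchor is gone.

If a tag weakens its protein, we would usually expect it to worsen sliding, and minor would still be right. But altered Bgs1 levels or reduced myosin pull could instead ease sliding, and a true value of 20% would need to fall by only about a third to give our result. We have no evidence that this happens. Still, a minor label ends the follow-up, and testing it is cheap because Calcofluor needs no tags and the cross can supply untagged progeny.

We can be confident that Pxl1 scores as minor in the imaging background, but only moderately sure that this holds for the deletion alone. Before reporting it, we should score untagged pxl1Δ and wild-type segregants the same way, and class Pxl1 as minor if the mutant stays below 20%.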